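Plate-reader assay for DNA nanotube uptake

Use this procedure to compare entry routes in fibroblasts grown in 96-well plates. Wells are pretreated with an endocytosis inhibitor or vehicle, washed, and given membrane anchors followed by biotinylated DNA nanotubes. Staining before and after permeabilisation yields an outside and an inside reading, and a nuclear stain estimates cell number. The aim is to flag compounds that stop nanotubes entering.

1. Expect inhibitor wells to read lower both outside and inside. Pretreatment can reduce attachment despite artificial anchors, so a missing surface build-up does not mean the plate failed.

2. Include a nanotube dilution series in vehicle wells, keeping buffer and timing identical. This shows what reduced binding alone does to uptake, a relationship that is not proportional.

3. Subtract nanotube-free backgrounds, normalise to cell number and check viability, because cell loss also lowers both readings.

4. Divide each reading by its full-dose vehicle counterpart and report the pair. The inside value alone can exaggerate inhibition, and matching declines may reflect attachment only.

5. Plot inside against outside for the dilution series, and flag compounds that land below the curve. This is the deciding test, since those wells take up less than their binding predicts.

6. Retest flagged compounds with different anchors and with none before naming a pathway, as drugs may disturb anchoring.

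Binding loss has been characterised in just one cell and particle pairing. Check yours with a plate incubated at 4 °C.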